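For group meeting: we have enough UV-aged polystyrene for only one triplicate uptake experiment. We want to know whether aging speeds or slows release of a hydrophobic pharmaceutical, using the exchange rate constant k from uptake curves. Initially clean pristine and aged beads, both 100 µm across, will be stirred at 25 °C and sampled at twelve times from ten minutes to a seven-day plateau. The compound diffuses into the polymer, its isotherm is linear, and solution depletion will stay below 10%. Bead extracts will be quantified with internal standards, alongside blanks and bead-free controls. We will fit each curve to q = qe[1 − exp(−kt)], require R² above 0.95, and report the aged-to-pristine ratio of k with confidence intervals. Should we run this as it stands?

I have one shot, so I need to know whether a difference in uptake k would really mean a difference in release. With a linear isotherm and unchanged transport properties, release from equilibrated beads into clean solution mirrors uptake under the same stirring. Using uptake is therefore legitimate. Depletion below 10% could shift the rates modestly, which matters only for a small effect, and the blanks, internal standards and bead-free controls cover contamination, recovery and wall losses.

If aging simply speeds exchange, I should see the same curve compressed in time and a larger k. Could I get a larger k without that? UV acts most strongly near the surface, so it could create an oxidised, cracked skin that fills quickly over a core that exchanges as slowly as before, or more slowly. A single exponential would compromise between the two, and I might report faster release when the bulk of the load actually takes longer to leave.

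Even pristine beads need not follow my equation. A single exponential suits control by a surface film, whereas diffusion into a sphere begins as the square root of time. Reaching 90% then takes about six times as long as reaching 50%, against 3.3 times for an exponential. The fitted k consequently depends on where my samples fall along each curve, and that bias need not cancel between beads with different rates or shapes.

Would the R² threshold warn me? Probably not, because a curve rising from nearly zero to a plateau has so much variance that a systematically wrong fit can exceed 0.95. Confidence intervals would not reveal that bias either.

The measurements themselves can separate these cases, though. Twelve times spaced roughly logarithmically from ten minutes to seven days lie less than twofold apart, enough to show an early burst and a slow tail. The weakness is in the analysis, and fixing it costs no beads.

I will run the experiment, but drop the k ratio as the headline result. I will normalise each curve to its plateau and report aged-to-pristine ratios of the interpolated times to 50% and 90% uptake, with intervals from the replicates. If both move together, I can infer faster or slower release. If they diverge, I will report that aging affects early and late release differently.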